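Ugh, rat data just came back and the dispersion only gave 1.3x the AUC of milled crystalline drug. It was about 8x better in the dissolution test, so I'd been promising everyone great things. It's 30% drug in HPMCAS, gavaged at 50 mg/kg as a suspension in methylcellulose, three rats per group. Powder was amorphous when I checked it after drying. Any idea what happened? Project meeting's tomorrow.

My best bet is that the drug crystallized in the methylcellulose before dosing. Your check covered the dry powder, and water plasticizes a dispersion, especially if the suspension sat for hours. These are the causes I'd consider, likeliest first:

- It changed in the vehicle. Remake the suspension exactly as dosed, and check it by polarized light microscopy at zero, one and four hours, with XRPD on the spun-down solids. If crystals appear, prepare it just before dosing in vehicle buffered to about pH 4, which keeps HPMCAS undissolved.
- The dissolution test overpromised. Plain buffer understates crystalline solubility in bile, and apparent concentrations can include colloidal drug. Repeat with 30 minutes in acid followed by FaSSIF, centrifuging the samples hard. If the advantage collapses through precipitation, try 15 to 20% loading.
- The polymer released too slowly. Rat intestinal pH can be marginal for HPMCAS, particularly H grade. A late Tmax and much poorer release at pH 6.0 than 6.8 would point to trying L or M.
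- The milled drug was already well absorbed. If IV data put its bioavailability above roughly 50%, there was little room to improve. A solution dose would show the ceiling, and the dispersion may still win at higher doses.

Today, do the microscopy, assay any leftover suspension for underdosing, and plot each rat separately. With three per group, one bad gavage can move the ratio a lot, although noise is unlikely to hide an eightfold gain.

Tomorrow, I'd say that the dissolution advantage hasn't translated in this first small study, that dissolution ratios usually overstate AUC gains, and that the dosing suspension is the first suspect. Propose a repeat with five or six rats per group comparing fresh dispersion, milled drug and a solution, plus IV if you lack it. If only the solution does well, reformulate or try lipids. If all three match, look at permeability and first-pass metabolism.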